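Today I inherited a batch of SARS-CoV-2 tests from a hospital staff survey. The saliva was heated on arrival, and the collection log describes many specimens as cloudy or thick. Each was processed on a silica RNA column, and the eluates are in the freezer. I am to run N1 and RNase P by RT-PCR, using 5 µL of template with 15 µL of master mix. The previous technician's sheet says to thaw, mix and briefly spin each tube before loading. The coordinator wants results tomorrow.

Mixing just before a saliva PCR makes me pause. When heated, buffered saliva goes directly into the reaction, resuspended particulates can raise Ct and produce false negatives. There I would allow at least five minutes of settling and take only supernatant, knowing that some samples could still lose viral signal with RNase P intact. Results on that differ between labs, so I would also check it by comparing mixed and settled spiked samples.

But these specimens went through columns. The particulates were left behind during purification, and my tubes hold RNA in eluent, with no saliva sediment to stir up. The cloudiness in the log describes material I will never pipette. Settling has no established benefit after extraction, and mixing is useful because a thawed solution can be uneven in concentration. I will follow the sheet.

1. I will thaw the eluates on ice, mix each gently, and spin briefly to bring droplets down from the lid.
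2. In the clean area, I will prepare the N1 and RNase P master mixes and dispense 15 µL per well.
3. I will add 5 µL of eluate to each well, using a fresh filter tip every time.
4. I will include a no-template control, a positive RNA control and the batch's extraction blank.
5. I will seal and spin the plate, run the validated cycling program, and return the eluates to the freezer.
6. After confirming that the controls behaved, I will inspect the curves and apply the assay's established cutoff. N1 within the cutoff means detected, and absent N1 with acceptable RNase P means not detected. If both fail, the result is invalid and needs a new extraction or specimen.

Nothing here calls for an added waiting step or a handling comparison. I can load the plates this afternoon and report tomorrow as requested.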